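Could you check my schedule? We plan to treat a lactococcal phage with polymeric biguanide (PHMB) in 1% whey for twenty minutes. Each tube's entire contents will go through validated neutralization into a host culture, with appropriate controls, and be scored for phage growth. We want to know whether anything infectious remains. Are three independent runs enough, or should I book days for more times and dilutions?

Your plan resembles ones in which a group gets mistaken for an individual. Two kinds of root-nodule bacteria, for instance, can found a single colony, probably by sticking together. PHMB can likewise clump intact phages so that many yield one plaque, exaggerating kill despite a validated neutralizer. Anyone reporting a log reduction must first compare times and dilutions for erratic titers.

That error needs a count, though, and you are asking yes or no of the whole tube. Your phages may well clump, but an infectious clump still starts an infection, and none is left behind by subsampling. Book the three runs, and report for each whether infectious phage was detected after twenty minutes.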